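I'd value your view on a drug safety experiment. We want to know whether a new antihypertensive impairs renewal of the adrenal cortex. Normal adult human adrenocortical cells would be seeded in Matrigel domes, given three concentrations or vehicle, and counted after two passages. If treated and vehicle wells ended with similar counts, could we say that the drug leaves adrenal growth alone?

To detect inhibition you need controls that grow, and you are relying on a format designed around stem cells to provide them. Those cells raise an organoid single-handedly. Less proliferative cells have to find partners, which is probably harder inside a gel. When the control is already failing, an inhibitor has little left to inhibit.

Your vehicle wells are in that position. Adult adrenocortical cells form organoids by self-assembly, and in Matrigel they grow adherently, with most lost at passaging. Two passages could leave similar remnants in every arm, and you might clear a drug that does suppress growth.

Equal counts would be informative only in an expanding culture, and on present, limited evidence that means suspension without matrix. Prepare 24-well plates with 1.6% Pluronic F-127 for two hours, followed by two PBS washes. Seed around 30,000 cells per well, and replace medium and drug every three days, keeping the aggregates. Confirm for every donor that the vehicle wells return more cells than were seeded, and complete the comparison by passage three, before the controls themselves slow down.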